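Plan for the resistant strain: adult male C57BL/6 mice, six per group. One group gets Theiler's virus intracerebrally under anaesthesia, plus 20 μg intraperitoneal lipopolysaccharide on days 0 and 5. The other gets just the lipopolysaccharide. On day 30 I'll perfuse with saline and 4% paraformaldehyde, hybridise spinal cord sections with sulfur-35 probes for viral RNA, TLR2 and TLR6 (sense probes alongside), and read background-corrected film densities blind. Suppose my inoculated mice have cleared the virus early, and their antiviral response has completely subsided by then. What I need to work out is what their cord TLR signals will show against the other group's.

Let's put three clocks next to the day 30 harvest, starting with lipopolysaccharide. Twenty micrograms in a 25 g mouse is about 0.8 mg/kg, enough to induce TLR2 in the central nervous system. Could that linger and mask a difference? The induction peaks within roughly a day and fades over several days to a week or so, whereas we wait 25 days after the last dose. Little should remain, and both groups received it.

Next comes the infection. Lipopolysaccharide can favour viral persistence and demyelination in this resistant strain, but we are supposing that these mice cleared the virus and their response ended. Could the TLR signal outlast that response? We are measuring messenger RNA, with half-lives of roughly hours. Even allowing a generous half-life of one day, a quiet week removes more than 99% of the excess. Extra microglia or infiltrating cells could raise film density, but enough to darken a cord section would imply continuing inflammation, which our supposition excludes.

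The third clock is the needle injury, which only the inoculated group receives. A small scar may persist for a month, but it lies within roughly a millimetre of the track, and the cord begins about a centimetre away. Neither that nor a brief anaesthetic should affect the cord by then.

So we expect TLR2 and TLR6 signals to be essentially the same in both groups, at low basal levels, with the viral probe indistinguishable from its sense control. Basal TLR densities may lie close to film background, so we should compare them as differences, since ratios of nearly zero values are unstable. That match would fit a resolved infection and would say nothing about whether either receptor rose earlier.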